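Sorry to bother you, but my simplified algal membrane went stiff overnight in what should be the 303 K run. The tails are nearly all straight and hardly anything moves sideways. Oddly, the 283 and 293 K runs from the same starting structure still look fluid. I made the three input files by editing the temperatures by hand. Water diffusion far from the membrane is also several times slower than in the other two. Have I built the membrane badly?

Your membrane is probably fine. Slow bulk water suggests the whole box is cold, most likely from a typo such as 203 or 230 for 303.

1. Check the target and measured temperatures in the log for every coupling group (ref_t in GROMACS).
2. Run diff against the 293 K input to catch other accidental edits, including the velocity generation temperature.
3. If it really ran at 303 K, compare water density and pressure settings, since excessive pressure could also slow both water and lipids.

Correct the input and rerun from the original structure with fresh velocities, because ordered tails can be slow to melt. Within a nanosecond, water should be diffusing faster than at 293 K. Generating the inputs from one template by script will help prevent a repeat.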